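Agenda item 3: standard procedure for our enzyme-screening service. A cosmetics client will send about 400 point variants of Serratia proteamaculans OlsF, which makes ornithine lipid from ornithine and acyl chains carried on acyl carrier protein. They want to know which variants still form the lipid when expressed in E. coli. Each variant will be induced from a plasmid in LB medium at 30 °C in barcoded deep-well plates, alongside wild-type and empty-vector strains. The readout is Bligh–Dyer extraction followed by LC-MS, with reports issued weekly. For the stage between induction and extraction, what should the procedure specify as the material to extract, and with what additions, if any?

Once induced, OlsF needs two things from its host. Acyl-ACP is supplied continuously by fatty acid synthesis in growing E. coli, so I see no reason to feed fatty acids. Ornithine deserves more thought, because the arginine in LB represses the pathway that makes it. Repression is not complete, however, and the cells are also growing in a complex mixture of nutrients. I need only enough product for sensitive LC-MS detection, and I expect the available pool to provide that. Supplementing might raise the yield, but the client is asking which variants still make the lipid.

Next I consider where the product goes. The enzyme acylates ornithine and then esterifies a second chain onto the first, giving a two-tailed membrane lipid with very little solubility in water. It should stay in the cell envelope, and a whole-cell pellet captures both membranes. Some could leave in vesicles, and some of the single-chain intermediate could escape, but neither loss should turn a producer into a blank. Extracting the broth as well would mostly add salts and peptides that suppress ionisation.

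After centrifugation, I am therefore discarding little of interest. Weekly reporting may mean that pellets wait, but the amide and ester bonds should keep well under ordinary frozen storage. The extraction solvents disrupt the cells themselves, so I need no separate lysis step. Ornithine lipid is zwitterionic near neutral pH and has two long chains, so it should enter the chloroform phase with the phospholipids without acidification.

Could a signal come from something other than the variant? E. coli does not normally make this lipid, and the empty vector will reveal any interfering peaks. The wild type already shows whether expression, substrate supply and extraction worked in each batch.

I will specify the whole-cell pellet, harvested by centrifugation after induction in ordinary LB, with the supernatant discarded and no added ornithine or other supplements. It goes into the standard Bligh–Dyer extraction. I am fairly confident this will show which variants still form the lipid.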